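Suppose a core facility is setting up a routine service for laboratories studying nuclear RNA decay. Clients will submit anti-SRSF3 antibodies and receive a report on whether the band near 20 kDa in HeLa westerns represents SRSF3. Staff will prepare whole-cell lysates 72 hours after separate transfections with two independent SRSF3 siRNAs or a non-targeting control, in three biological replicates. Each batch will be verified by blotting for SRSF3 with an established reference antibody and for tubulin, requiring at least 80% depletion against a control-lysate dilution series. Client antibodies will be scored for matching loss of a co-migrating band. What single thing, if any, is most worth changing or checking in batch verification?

Batch verification has to establish that the lysates we use for client antibodies have really lost SRSF3. Starting at transfection, we might worry that SRSF3 regulates its own splicing, so falling protein shifts transcripts towards the productive form and can blunt a knockdown. Existing protein could also outlast its message. Both would undermine an RNA measurement, but we measure protein at harvest, and a batch with too much remaining simply fails.

At lysis, a nuclear protein could be left in a discarded fraction, making relocation look like depletion. Whole-cell lysates keep the nuclear material in the sample, so that is of little concern. On the blot, a 20 kDa protein can partly pass through the membrane, and detection can be nonlinear, but the control dilution series undergoes the same transfer and detection. Tubulin covers unequal loading.

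Then we ask whether the reference signal could vanish while the protein stays. SR proteins are heavily phosphorylated, and some antibodies depend on that state. Yet control and knockdown samples are handled alike, and two independent siRNAs against SRSF3 are far more likely to remove the protein than to mask its epitope in three replicates.

Finally, knockdown changes other proteins too, because SRSF3 controls the splicing and export of many transcripts. A client antibody could recognize one of those, and using two siRNAs would not exclude a true downstream effect. To fool us, though, that protein would have to cross-react, co-migrate with SRSF3 and fall by a matching amount. The obvious relative, SRSF7, runs well above 20 kDa, so we are left with a remote coincidence. The clients' interest in RNA decay adds no requirement, since the report concerns only the identity of a western band.

Nothing here poses enough risk of a wrong report to justify a change or an extra check, and we would run batch verification as written.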